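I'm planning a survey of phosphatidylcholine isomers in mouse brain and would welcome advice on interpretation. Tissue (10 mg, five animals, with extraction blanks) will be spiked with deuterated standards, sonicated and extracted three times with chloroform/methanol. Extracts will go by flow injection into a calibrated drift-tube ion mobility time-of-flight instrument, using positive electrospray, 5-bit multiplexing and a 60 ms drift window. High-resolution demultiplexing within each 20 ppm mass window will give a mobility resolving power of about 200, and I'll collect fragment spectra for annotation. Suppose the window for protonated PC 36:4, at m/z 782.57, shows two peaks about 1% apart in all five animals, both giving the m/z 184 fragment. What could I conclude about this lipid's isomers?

The first thing I'd check is what else falls in that mass window. Protonated PC 36:4 is at m/z 782.569, and sodiated PC 34:1 is at 782.567. They differ by about 3 ppm, so neither your 20 ppm window nor the time-of-flight analyser will separate them. PC 34:1 is among the most abundant brain lipids, tissue supplies plenty of sodium, and flow injection delivers both ions together. Even modest sodium adduction could rival the PC 36:4 signal, and a mobility difference of about 1% is plausible for this pair.

The m/z 184 fragment doesn't distinguish them reliably. It dominates for protonated PCs, but sodiated PCs can also give some, and closely spaced mobility peaks can share fragment signal. The overlap would recur in every animal and be absent from the blanks.

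Demultiplexing artefacts are a smaller worry. They mainly accompany weak or saturated signals, and a 1% separation is within reach at a resolving power of 200. A diluted, single-pulse run should confirm the broadened profile.

You could therefore conclude that there are two mobility features, but not that PC 36:4 has two isomers. The likeliest assignment is protonated PC 36:4 plus sodiated PC 34:1. Look for mobility-aligned sodium-adduct fragments at m/z 723.5, 599.5 and 147.0, run both standards, and see whether added sodium raises one peak relative to the other. An isomer claim would need both peaks to persist after chromatographic removal of PC 34:1, supported by acyl-chain fragments or matching isomer standards.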